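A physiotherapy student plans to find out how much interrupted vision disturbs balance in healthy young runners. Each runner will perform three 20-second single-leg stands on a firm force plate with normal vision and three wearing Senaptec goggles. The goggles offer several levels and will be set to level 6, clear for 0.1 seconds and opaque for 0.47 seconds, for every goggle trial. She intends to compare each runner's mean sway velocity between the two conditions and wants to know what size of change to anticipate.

Question 1. Does she need to establish how the goggle levels rank in difficulty before starting?

No. Ranking matters when two settings are treated as smaller and larger doses. Lengthening only the opaque phase increases occlusion and slows the flicker together, and in firm-surface single-leg stance the higher setting can fail to produce more sway, for reasons still unknown. Her runners, however, all wear level 6 in every goggle trial. Her comparison is with normal vision, and one fixed setting is a sound challenge for that purpose. She has no reason to pilot a second level.

Question 2. How should she collect and analyze the measurements?

She should keep stance, trial length and instructions constant and, where safe, have half the runners start with the goggles. She should log failed attempts, since dropping them may hide the worst sway and repeating them adds practice and fatigue.

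Next, she averages each runner's sway velocity within each condition and makes the usual paired comparison. For the size of the effect, she calculates 100 × (goggle velocity − normal velocity) / normal velocity for each runner and reports the mean with a confidence interval.

Her methods should also describe the stimulus. Occlusion is the opaque time divided by the whole cycle, or 0.47 / 0.57, which is 82.5%. Frequency is 1 / 0.57 seconds, or 1.75 Hz.

Question 3. What should she expect, and what may she conclude?

She should expect sway velocity to rise by roughly half on this firm surface, with variation between runners. A rise would show how much this particular strobe condition disturbs their balance relative to normal vision. That is exactly what she set out to learn, and it requires no claim about any other level. She should keep level 6 throughout and run the comparison as planned.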